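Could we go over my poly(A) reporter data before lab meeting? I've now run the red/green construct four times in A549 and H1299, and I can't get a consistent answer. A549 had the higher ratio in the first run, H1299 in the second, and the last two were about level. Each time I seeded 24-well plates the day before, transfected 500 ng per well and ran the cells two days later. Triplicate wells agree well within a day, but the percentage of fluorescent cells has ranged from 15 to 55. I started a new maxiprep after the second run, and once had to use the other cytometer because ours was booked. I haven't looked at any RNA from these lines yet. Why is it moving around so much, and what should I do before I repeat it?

The likeliest cause is variable transfection, with any difference in the reporter smaller than your day-to-day noise. A range of 15 to 55% positive suggests very different plasmid loads, which can shift the ratio through background in dim cells, detector saturation in bright ones or overloaded processing factors. Tight triplicates only show consistency within a day.

The cytometer could contribute through different gains and compensation. The maxiprep could affect delivery, but it cannot explain the reversal between runs one and two.

Before repeating, I'd do the following:

- Reanalyse the existing files. Gate live singlets, compensate, bin by the upstream colour and compare median per-cell ratios in matched bins within each run. If the runs now agree on how the lines compare, load was the problem. Mark the run from the other cytometer.
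- Check the endogenous RNA. Use qPCR with common and long-specific amplicons on three independent harvests per line, because you don't yet know that there is a difference to find.
- Standardise the transfection. Use mycoplasma-free cells of similar passage at about 70% confluence, and one master mix for both lines. Try 50, 150 and 500 ng of reporter, topped up to 500 ng with empty vector, and compare the two preps once if you still have both.
- Add controls to every run. You need untransfected and single-colour cells, plus strong-site and no-site constructs to normalise each line. Keep to one cytometer with fixed settings.

Then run three independent days, counting each day as one replicate. If the reporter is still noisy, or stays level while the RNA differs, integrate it with piggyBac and compare three independent pools per line. Transient transfection can mask a real difference between lines even when the controls behave, and a lower dose may not fix that. If the pools are level too, the construct may lack native context, or the difference may come from isoform stability.

For lab meeting, show the four runs as paired points labelled with percentage positive, prep and instrument. It's fair to say that there is no reproducible difference so far, and that these transient runs can't exclude a real one.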